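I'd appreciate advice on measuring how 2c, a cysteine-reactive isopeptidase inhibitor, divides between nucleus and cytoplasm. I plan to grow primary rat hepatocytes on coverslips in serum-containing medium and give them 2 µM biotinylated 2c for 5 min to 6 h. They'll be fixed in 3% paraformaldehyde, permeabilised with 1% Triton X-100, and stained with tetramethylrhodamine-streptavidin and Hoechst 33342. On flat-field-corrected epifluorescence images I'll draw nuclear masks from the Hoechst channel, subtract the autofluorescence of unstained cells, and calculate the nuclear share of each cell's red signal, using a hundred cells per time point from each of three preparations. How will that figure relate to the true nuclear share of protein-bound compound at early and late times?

Streptavidin reports all accessible biotin, and hepatocytes are especially rich in biotin-dependent carboxylases. These mitochondrial and cytosolic enzymes carry biotin covalently, so it survives fixation and Triton. Unstained cells receive no streptavidin, and subtracting their autofluorescence leaves this largely cytoplasmic signal in place.

It would be negligible only if probe adducts greatly outnumbered it, which is unlikely after five minutes at 2 µM, especially with serum albumin competing for the compound. For illustration, a true nuclear share of 30% would read as 6% if endogenous signal were four times the probe signal, and as 24% if it were a quarter.

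Epifluorescence also assigns cytoplasm above and below the nucleus to the nuclear mask. This raises the nuclear figure somewhat, but is unlikely to offset the early dilution.

The measured share will therefore probably be much too low early and closer to the truth later, as adducts accumulate. This could mimic nuclear import even with a constant distribution. Probe-free, streptavidin-stained cells from each preparation should supply nuclear and cytoplasmic backgrounds for subtraction before calculating the share. If that background dominates, an alkyne analogue with a clicked fluorophore is preferable, since biotin blocking after fixation would also mask the probe.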